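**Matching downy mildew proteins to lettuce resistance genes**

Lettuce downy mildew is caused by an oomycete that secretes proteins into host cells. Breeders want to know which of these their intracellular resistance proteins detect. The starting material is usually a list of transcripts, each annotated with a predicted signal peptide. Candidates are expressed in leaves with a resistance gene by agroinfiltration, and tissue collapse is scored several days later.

Each candidate should be represented by more than one construct. Trimming at the predicted site alone risks discarding residues that stabilise the protein or allow its detection. Leaving it untrimmed can also prevent a response. Both failures are known from a small amount of fungal work, and their relevance to an oomycete protein is best checked by direct comparison.

First secure the complete spliced reading frame and compare two cleavage predictors. Always prepare the full-length and predicted mature forms. When the predictions conflict or exceed about 30 residues, add cuts every five or six residues from about 20, together with any alternative site. A prediction of 32 thus calls for deletions of 0, 20, 26 and 32. Each truncation consists of a new start codon followed by nucleotide 3k + 1 through the native stop, where k is the number of residues removed.

Assay the set in a common vector, with and without the resistance gene, next to an established recognised pair. Reproducible, gene-dependent collapse with any member indicates recognition. Where practical, revisit negatives in resistant and susceptible lettuce.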